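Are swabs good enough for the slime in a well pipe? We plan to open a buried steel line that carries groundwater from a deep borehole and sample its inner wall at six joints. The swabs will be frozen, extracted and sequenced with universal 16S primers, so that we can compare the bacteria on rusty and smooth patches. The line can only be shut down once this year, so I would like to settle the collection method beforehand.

Yes, swabs suit this job. The time to question them is when the biofilm sits on photosynthetic tissue, since universal 16S primers amplify the host's chloroplast DNA along with the bacterial genes. On frozen Saccharina japonica and Palmaria stenogona, for instance, swabs lose a larger share of their reads to chloroplasts than washes do, and injury to the seaweed's cells is the leading suspect. For those samples you would shake the tissue in buffer with a biofilm remover, spin out the debris slowly, and extract the bacteria pelleted from the remaining liquid, accepting a lower DNA yield.

Your biofilm grows on steel. There are no host cells under the swab to contribute chloroplast DNA, and a buried line fed from a deep borehole has no light to support algae. The reason for washing seaweed therefore doesn't apply.

Rub the same area firmly at each patch, use a new sterile swab each time, and carry an unused swab and a reagent blank through sequencing to identify background DNA. Go ahead and swab the rusty and smooth patches at all six joints.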